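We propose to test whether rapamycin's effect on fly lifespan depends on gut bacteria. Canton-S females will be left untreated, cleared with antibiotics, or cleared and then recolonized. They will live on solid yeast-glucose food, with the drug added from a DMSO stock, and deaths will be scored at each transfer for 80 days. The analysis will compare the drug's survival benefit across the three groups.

Survival on drugged food reflects the solvent as well as the drug, and solvent tolerance can differ between groups. Young germ-free Oregon-R adults on sucrose suffer significant mortality from 2.5% DMSO, which conventional adults withstand. Similar losses here could distort the comparison of rapamycin's benefit. The effect is unproven for antibiotic-cleared Canton-S on solid food, so 0.25% will be our starting point, subject to a pilot.

Food will contain 1.25 mL of 400× stock per 500 mL. Before the drug experiment, all three groups will receive 0%, 0.25% and our standard DMSO concentration, with three vials per combination, on the study diet for the full 80 days. Recolonized flies will be assessed separately, since returning bacteria does not guarantee tolerance.

After confirming sound survival without solvent, we will select one concentration that matches solvent-free survival in the most sensitive group, testing below 0.25% if necessary. Each group will keep both vehicle and solvent-free arms. We will estimate rapamycin's benefit against the vehicle arm within each group, and then compare those three estimates.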